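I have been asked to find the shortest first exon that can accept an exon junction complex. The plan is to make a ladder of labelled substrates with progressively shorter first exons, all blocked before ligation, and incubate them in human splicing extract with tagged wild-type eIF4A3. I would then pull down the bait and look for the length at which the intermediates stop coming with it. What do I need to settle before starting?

The buffer matters most. Under mild conditions, eIF4A3 brings down stalled RNA even without a deposition site, so my ladder could show bands all the way down and I would set the limit too short.

I will put 1% Empigen BB in the binding mix and each wash. That clears the site-independent signal and leaves deposited complex detectable. I can skip UV, since the core survives without it. Even Y14, which holds RNA through eIF4A3, works in this detergent, so it makes a useful second bait. Both must go in before splicing.

I need tag-only reactions and a 15-nucleotide exon, which cannot accommodate a complex 20–24 nucleotides upstream of the junction. That rung should be blank in Empigen, and I will confirm it for my substrate.

The rungs might splice unequally, so I will load each whole pulldown beside 12% of its input and compare (pulldown − tag-only background) ÷ input signal × 0.12.

I will report the shortest exon recovered above background in Empigen as the limit for stable deposition.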